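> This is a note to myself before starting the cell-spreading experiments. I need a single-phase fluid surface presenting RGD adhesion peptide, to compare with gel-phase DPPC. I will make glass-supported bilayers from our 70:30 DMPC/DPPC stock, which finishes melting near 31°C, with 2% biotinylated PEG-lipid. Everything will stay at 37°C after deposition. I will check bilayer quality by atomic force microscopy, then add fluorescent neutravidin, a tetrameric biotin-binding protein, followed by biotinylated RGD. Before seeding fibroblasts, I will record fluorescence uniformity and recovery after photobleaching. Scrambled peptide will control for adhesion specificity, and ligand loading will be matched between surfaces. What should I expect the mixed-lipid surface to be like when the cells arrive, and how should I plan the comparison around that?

At 37°C you're six degrees above the end of melting, so the first expectation is a uniform fluid. Let's see whether that margin lasts until the cells arrive.

Cooling during handling is excluded by your plan. Glass can shift and broaden the transition, but usually modestly, and your microscopy should reveal any resulting gel patches. Nor should 2% PEG-lipid move the transition much while it is dispersed. The bare bilayer is probably fluid.

But the cells don't meet the bare bilayer. At roughly 0.6 square nanometers per lipid, you have one biotin per 30 square nanometers, about the footprint of neutravidin. You could therefore build a crowded protein layer, with each tetramer tying anchors together. From general knowledge, these PEG-lipids commonly have long, saturated DSPE anchors, although you haven't specified yours. Gathering such chains in a saturated mixture only slightly above its phase boundary could recruit DPPC and nucleate ordered domains without any temperature change.

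Would you notice? Your atomic force images are taken before the protein goes on. Domains below optical resolution would look uniformly fluorescent, and bleaching could recover well through the continuous fluid around them. Scrambled peptide and matched loading don't address phase either. Every check could pass while the fibroblasts grip clustered, poorly mobile RGD, shrinking the very difference from DPPC that you want to measure.

So I expect a mostly fluid surface, with a real risk of small gel-like domains appearing after neutravidin binds. I can't say they are more likely than not, but your comparison requires a single phase, and nothing you've described requires this particular stock. An unsaturated lipid such as DOPC has the same headgroup and melts far below freezing, leaving no nearby transition for crosslinking to trigger.

I would make the fluid surface from DOPC, keeping the same linker and matched ligand loading, and move the atomic force imaging of both surfaces to after neutravidin and RGD addition, at 37°C, so that it describes what the cells actually touch.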